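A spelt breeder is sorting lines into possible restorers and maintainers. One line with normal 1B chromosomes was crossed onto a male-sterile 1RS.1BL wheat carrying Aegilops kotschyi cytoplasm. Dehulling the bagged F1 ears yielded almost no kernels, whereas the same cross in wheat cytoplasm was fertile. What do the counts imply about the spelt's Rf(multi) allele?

Kernel set reflects the allele, its dose, the cytoplasm and the remaining genome. The control changes only cytoplasm, so it cannot isolate the allele, and functional alleles can give barren F1s.

It follows that we should hold the first three constant and vary the fourth. Pollinate the F1 with the 1RS.1BL maintainer, select 1B + 1RS.1BL offspring, and bag their ears. Matching a single-dose restorer, near two kernels per spikelet, demonstrates function. Recovery is likely, though evidence is sparse and spelt needs checking directly. Continued sterility calls for more backcrosses and another tester.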